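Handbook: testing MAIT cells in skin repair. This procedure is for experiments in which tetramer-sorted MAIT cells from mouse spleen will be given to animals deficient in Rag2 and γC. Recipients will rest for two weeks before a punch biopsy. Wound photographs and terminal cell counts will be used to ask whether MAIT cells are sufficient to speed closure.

The two-week rest in a lymphocyte-free host gives sorting contaminants time to multiply. In lung-derived grafts, conventional T cells reach nearly a tenth even from below 1%.

1. Divide one sort between treated and untreated pilot mice, because the following cleanup is established for lung cells and yours are splenic.
2. Treat with anti-CD4 and anti-CD8, 0.1 mg each intraperitoneally, on day 2 and on day 5 or 6. With lung grafts, this leaves no detectable conventional T cells and has little effect on eventual MAIT frequency.
3. Stop there, since subset preservation under longer dosing is not established.
4. At two weeks, count tetramer-negative T cells and CD4+, CD8+ and double-negative MAIT cells. Treated lung grafts contain all three subsets. Use absolute counts, as percentages can hide losses, and exclude antibody masking if a stain disappears.
5. Include wounded mice given antibodies alone, because healing needs its own control.
6. Improve sorting or depletion if contaminants persist. Otherwise use treated recipients for wounding, and document any change in the subsets.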